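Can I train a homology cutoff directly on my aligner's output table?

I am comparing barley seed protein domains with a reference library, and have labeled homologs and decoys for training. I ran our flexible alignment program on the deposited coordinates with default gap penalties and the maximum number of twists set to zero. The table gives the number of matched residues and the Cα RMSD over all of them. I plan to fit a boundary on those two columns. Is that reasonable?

Taking a flexible aligner's RMSD as reported is the usual approach, and it falls short when fragments have been moved separately. That movement makes decoys fit well too, so the matches need rescoring with a single superposition of the original coordinates. However, you allowed zero twists. Each of your alignments is one rigid block, and its RMSD already comes from one rotation and translation covering all matches. Refitting would return the same number. Go ahead and train on the two columns as they stand, then test on held-out superfamilies.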